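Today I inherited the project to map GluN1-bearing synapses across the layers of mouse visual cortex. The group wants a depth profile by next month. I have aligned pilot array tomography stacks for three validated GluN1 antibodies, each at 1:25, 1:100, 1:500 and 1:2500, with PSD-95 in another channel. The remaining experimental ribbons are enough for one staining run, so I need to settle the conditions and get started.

The decision that matters most is to set each antibody's dilution by synapses detected per volume. With the detection below, the proportion of puncta at synapses can barely move over a hundredfold dilution while density falls roughly two- to eightfold. If I waited for that proportion to collapse into background, I could approve a stain that leaves most synapses off the map.

First I will confirm that every pilot stack contains at least three consecutive co-labeled sections and that our PSD-95 reference is validated. I will convert each channel to foreground probability, p = Φ((intensity − mean)/SD), using that image's own statistics, where Φ is the standard normal cumulative distribution. Next I will multiply probabilities over 0.2 × 0.2 µm and require signal in two consecutive 70 nm sections, since single-section detection tends to blur rankings.

Both proteins are postsynaptic, so I will combine their probabilities in a 0.2 µm window. A presynaptic reference would need 0.6 µm. I will threshold at 0.9 initially, check a small region by eye, and keep the resulting cutoff throughout.

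Density is detected synapses divided by volume, and synaptic fraction is detected synapses divided by GluN1 puncta. For each antibody I will keep a dilution that preserves density, giving some up only for a substantial gain in fraction. Then I will rank the three antibodies by fraction, with density breaking ties.

Before committing the ribbons, I will look for warning signs. Density far above 1 per µm³ suggests nonspecific binding, highly variable punctum volumes suggest clumping, and a fraction above one means split puncta. The fraction also reflects real extrasynaptic GluN1 and cannot rule out cross-reactivity. Its stability under dilution is only thinly documented, so I will check our own curves. Then I can stain with the winner and calculate density layer by layer.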